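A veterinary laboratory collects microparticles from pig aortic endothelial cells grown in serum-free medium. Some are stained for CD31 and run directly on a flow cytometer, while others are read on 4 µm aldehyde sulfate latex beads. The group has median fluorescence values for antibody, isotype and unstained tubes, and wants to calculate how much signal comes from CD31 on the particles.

Start with the sources of light. Test fluorescence is T = A + R + N + S, where A is autofluorescence, R is reagent background, N is antibody sticking to particles regardless of antigen, and S is specific binding.

Unstained particles supply only A. Particle-free controls miss N. An isotype has its own background, R′ + N′, so subtracting it leaves S + (R − R′) + (N − N′). This can be positive even when S is zero.

The same antibody on comparable antigen-negative particles gives approximately C = A + R + N. **Therefore S ≈ T − C.** The procedure follows from making those backgrounds match.

1. Confirm that your control cells, preferably several types, lack CD31. Prepare their particles identically in serum-free medium, and include known positive particles.
2. Stain equal particle amounts with filtered, titrated antibody, matching clone, fluorochrome and concentration.
3. Test each antibody on blocked, particle-free beads, since labs differ on whether blocking works. Glycine plus 5% bovine serum albumin is one option.
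4. If background persists, try staining first. Stain about 15 µg of particle protein in 100 µl for 15 minutes, and wash at 20,000 × g for one hour. Resuspend in 1 ml, couple to 1 µl of beads overnight at 4°C, and wash at 300 × g. Process antibody alone identically, because pelleting may retain aggregates. Neither order is proven better, and both need negative particles.
5. In direct runs, analyze annexin V-positive and annexin V-negative events separately. Lysis with 0.05% Triton distinguishes vesicles from protein complexes but cannot separate N from S.
6. Report detection only when T − C consistently exceeds the variation among negative preparations. Check weak or important results by immunogold electron microscopy.

The supporting evidence is narrow, so measure C for every antibody. Because cytometers miss small or dim vesicles, finding no difference does not prove absence.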